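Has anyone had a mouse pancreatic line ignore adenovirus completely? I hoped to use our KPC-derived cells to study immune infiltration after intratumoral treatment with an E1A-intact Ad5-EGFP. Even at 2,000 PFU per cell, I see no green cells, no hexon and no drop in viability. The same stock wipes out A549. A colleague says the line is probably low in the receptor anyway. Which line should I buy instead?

Human adenovirus can enter a mouse cell, express E1A and go no further, leaving the reporter undetectable. Such cells can nevertheless raise surface MHC I and CD80 and form tumors that respond to treatment. Neither your assays nor the receptor's reputation rules that out, so let E1A settle whether you need a replacement.

Set up your cells and A549 at 0, 10, 100 and 1,000 PFU per cell, and run E1A Westerns on 24- and 48-hour lysates. Wash and harvest one sample immediately to account for inoculum carryover. Check faint bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA alone won't do, because particles stick to cell surfaces.

Newly made E1A means the line stays. Go shopping only if it is undetectable at the top dose while A549 is positive.

If it stays, stain live cells for MHC I and CD80 at about 100 PFU per cell, never gating on EGFP. Divide treated by mock background-subtracted median fluorescence in three independent experiments. This advice rests on a single line and backbone, so confirm efficacy in immunocompetent mice.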